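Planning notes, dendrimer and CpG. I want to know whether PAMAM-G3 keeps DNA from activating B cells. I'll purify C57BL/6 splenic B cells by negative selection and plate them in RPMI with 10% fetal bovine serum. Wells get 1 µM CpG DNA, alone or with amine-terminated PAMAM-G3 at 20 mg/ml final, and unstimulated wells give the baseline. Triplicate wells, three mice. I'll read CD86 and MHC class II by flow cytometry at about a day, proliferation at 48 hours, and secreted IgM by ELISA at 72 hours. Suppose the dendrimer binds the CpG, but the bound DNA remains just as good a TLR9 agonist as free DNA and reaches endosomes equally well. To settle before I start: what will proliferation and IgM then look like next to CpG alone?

Proliferation and IgM will both be far below CpG alone, probably at or below the unstimulated baseline, because the dendrimer will kill the cells.

Binding that preserves TLR9 activity and delivery would by itself leave both responses intact. But could the polymer stop the cells from responding at all? At this dose it will. PAMAM-G3 is about 6.9 kDa, so 20 mg/ml is roughly 3 mM, or 90 mM surface amines. A 20-base CpG at 1 µM supplies only about 20 µM phosphate, leaving nearly all the polycation free to disrupt membranes. Ten percent serum cannot absorb that excess. Only the dendrimer wells suffer this damage, so it would look like successful DNA scavenging, and the CD86 and MHC class II readings would be uninterpretable too.

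I'll check whether I meant 20 µg/ml, which still gives roughly five amines per phosphate. I'll titrate around that with a viability dye, adding dendrimer-only wells and a non-nucleic-acid stimulus such as anti-CD40 plus IL-4, with and without dendrimer. At a harmless dose, both responses should roughly match CpG alone.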